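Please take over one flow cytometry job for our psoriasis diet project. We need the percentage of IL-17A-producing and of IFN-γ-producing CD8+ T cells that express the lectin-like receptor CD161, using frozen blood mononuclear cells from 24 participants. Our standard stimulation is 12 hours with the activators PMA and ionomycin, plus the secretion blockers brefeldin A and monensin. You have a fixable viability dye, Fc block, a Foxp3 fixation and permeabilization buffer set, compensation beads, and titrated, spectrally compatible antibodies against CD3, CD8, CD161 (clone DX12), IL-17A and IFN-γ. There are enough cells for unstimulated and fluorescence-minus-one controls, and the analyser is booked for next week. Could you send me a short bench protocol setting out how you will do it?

The routine approach would be to stimulate, stain surface markers, then fix and stain cytokines. Spectral overlap and background are covered by the panel and controls, and dead cells can be excluded. CD3 and CD8 may dim with stimulation but usually remain gateable.

The untested premise is that surface CD161 after twelve hours still identifies the cells that expressed it. CD161 is known to be capable of internalization and to fall with activation. PMA drives endocytosis of many receptors, while brefeldin A and monensin obstruct their replacement. Cytokine producers could therefore appear falsely negative, with flawless fluorescence-minus-one controls. The size of this loss is uncertain, but the risk is substantial and affects the requested number directly. Staining after permeabilization should recover internal receptor, provided that it has not been degraded and DX12 still binds after fixation.

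This week, pilot the procedure below on spare cells from two or three donors, comparing surface-only CD161 staining with surface plus intracellular staining, in stimulated and unstimulated wells. Accept the combined stain if the CD161-positive and CD161-bright fractions of stimulated CD8 cells stay close to their unstimulated values. If they do not, repeat with a four-hour stimulation before thawing the cohort.

Thaw the cells, wash, and rest them for two hours at 37°C. Plate about one million per well and stimulate for twelve hours with PMA, ionomycin and both blockers, alongside unstimulated wells. Wash, apply viability dye and Fc block, then stain CD3, CD8 and CD161 for 25 minutes at 4°C. Wash, fix and permeabilize with the Foxp3 set. Stain IL-17A, IFN-γ and the same CD161 conjugate for 30 minutes in permeabilization buffer, wash twice, and acquire with bead compensation.

Gate live, single CD3-positive, CD8-positive cells, setting cytokine gates from unstimulated wells and the CD161 gate from its fluorescence-minus-one control. For each participant, report the CD161-positive percentage among IL-17A producers and among IFN-γ producers, with event counts, described as total cellular CD161.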